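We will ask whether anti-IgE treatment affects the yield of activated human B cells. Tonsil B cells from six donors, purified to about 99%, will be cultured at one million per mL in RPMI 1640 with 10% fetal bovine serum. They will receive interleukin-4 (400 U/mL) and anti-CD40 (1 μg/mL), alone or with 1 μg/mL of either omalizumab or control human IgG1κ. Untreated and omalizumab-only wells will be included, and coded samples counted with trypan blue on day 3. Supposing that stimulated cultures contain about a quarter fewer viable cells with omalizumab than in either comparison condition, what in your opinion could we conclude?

My first question is whether adding any antibody could do this. Human IgG1 can engage the inhibitory receptor FcγRIIb on B cells, but monomeric antibody at 1 μg/mL binds it weakly, and the IgG1κ control has the same class of Fc at the same concentration. Since the omalizumab cultures fall below that control too, a generic IgG effect is a poor explanation.

Next I wonder about the formulation, which the control doesn't necessarily match. Clinical omalizumab is diluted roughly a hundred thousand times to reach this concentration, leaving far too little excipient to plausibly cost a quarter of the cells.

Then I consider what the count can tell me. Viable yield reflects both division and survival, and trypan blue misses cells that have already disintegrated. Also, IgE-expressing cells should be only a small minority at day 3, so simply removing them would be unlikely to account for a 25% fall. That limits the explanation I could attach to the result, but the question asked is about yield, which is measured directly.

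If the difference holds across the six donors, I would conclude that omalizumab at 1 μg/mL lowers the day 3 yield of viable tonsil B cells stimulated with interleukin-4 and anti-CD40 by about a quarter, relative to both stimulation alone and matched IgG1κ. The untreated and omalizumab-only wells will show whether unstimulated cells are affected too. Whether the loss reflects more death or less proliferation, and whether it works through IgE binding, would remain follow-up questions.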